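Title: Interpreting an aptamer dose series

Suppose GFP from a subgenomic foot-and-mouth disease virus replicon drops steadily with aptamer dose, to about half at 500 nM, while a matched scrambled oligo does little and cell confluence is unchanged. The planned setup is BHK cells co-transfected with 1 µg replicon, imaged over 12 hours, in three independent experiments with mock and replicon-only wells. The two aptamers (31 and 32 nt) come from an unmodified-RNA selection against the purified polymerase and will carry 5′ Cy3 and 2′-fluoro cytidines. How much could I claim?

If I imagine this conclusion turning out wrong despite clean controls, my first suspect is that the molecules in the cells are not quite the ones that were selected. Fluorinating cytidines removes hydroxyls that might contact the polymerase or support the fold, and Cy3 adds a hydrophobic group. None of my wells measures binding. Still, 2′-fluoro sugars favour the same conformation as RNA, and a terminal dye is often tolerated. Lost binding would most naturally give me no effect. To get a false positive, both aptamers would have to lose their selected activity and also have another inhibitory activity that the scramble lacks. That is possible, but less likely than retaining some binding.

Next I wonder about delivery. At 500 nM, the oligo could be a substantial part of the RNA load and compete with the replicon for transfection reagent. But a scramble matched in length, chemistry, label and dose imposes essentially the same burden, and it does little. It also covers optical interference from Cy3, while unchanged confluence argues against cell loss.

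Finally, GFP reports translation as well as RNA copying, so a particular fold or sequence could suppress translation in a way the scramble doesn't. That would have to halve the output without visibly affecting the cells. I can't exclude it, but I have no positive reason to prefer it for two polymerase-selected aptamers.

I would claim that these modified aptamers inhibit the replicon in BHK cells in a dose-dependent and sequence-dependent way, by about half at 500 nM, most plausibly by interfering with the polymerase. That concentration is the applied dose, so it gives me neither an affinity nor an intracellular potency. To state the mechanism as demonstrated, I would test the exact modified oligos against purified polymerase and show that they spare a replication-defective reporter. I would not yet claim activity against infectious virus.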